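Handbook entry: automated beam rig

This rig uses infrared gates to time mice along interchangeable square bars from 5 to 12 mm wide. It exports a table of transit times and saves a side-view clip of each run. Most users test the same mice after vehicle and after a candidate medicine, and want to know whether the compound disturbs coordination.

1. Run several widths, because impairment may surface only on middle bars or the thinnest.
2. Blind to treatment, tag every clip as walk (belly raised, paws on top), crawl (dragging or clasping) or fail (fall, jump or rescue). The gates cannot distinguish a quick crawl from a walk.
3. Compare each mouse's walks divided by all attempts between treatments at every width, then interpret times and slips. Unchanged speed can conceal lost walking ability.
4. Check crawl times against walk times on the same bar, because labs report mixed results.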